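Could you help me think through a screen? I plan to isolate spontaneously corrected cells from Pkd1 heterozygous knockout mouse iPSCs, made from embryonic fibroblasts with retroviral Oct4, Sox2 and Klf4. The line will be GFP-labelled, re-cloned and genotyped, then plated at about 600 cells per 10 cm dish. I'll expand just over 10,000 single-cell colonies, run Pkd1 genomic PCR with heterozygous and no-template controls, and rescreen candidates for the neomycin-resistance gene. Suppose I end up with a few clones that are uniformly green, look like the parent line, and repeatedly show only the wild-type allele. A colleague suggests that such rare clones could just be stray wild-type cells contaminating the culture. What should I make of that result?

Let's follow a candidate back to its source. We label the line, re-clone it and confirm that it is heterozygous, so everything green should descend from one cell carrying the knockout. A wild-type cell present before labelling is left behind at re-cloning. One arriving later, including a feeder, isn't green. Contamination would therefore need a second GFP-labelled, wild-type pluripotent line, and nothing here suggests one.

Next we pick colonies and extract DNA. Stray cells could add a wild-type band, but they couldn't remove the mutant band from a uniformly green clone. PCR could miss that band once, but repeated failure beside working heterozygous controls is unlikely, especially if neo is also absent.

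Where did the mutant allele go, then? Mitotic recombination could replace it, and a few events in 10,000 colonies is plausible. Deletion would give the same PCR pattern, although simple chromosome loss should leave poorly growing cells.

So we should read these as real derivatives of your line that have lost the knockout allele, most likely by spontaneous correction. Contamination is a poor explanation. Pkd1 copy number and a karyotype will confirm two wild-type copies, and matching retroviral integration sites can settle parentage if your colleague wants direct proof.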